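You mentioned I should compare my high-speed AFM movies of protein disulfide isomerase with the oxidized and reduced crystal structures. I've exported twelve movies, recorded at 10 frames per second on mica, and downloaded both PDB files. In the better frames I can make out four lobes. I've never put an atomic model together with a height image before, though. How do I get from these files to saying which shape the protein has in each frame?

Turn each structure into simulated AFM images, then compare those with your frames. The free BioAFMviewer does both.

- Flatten the movies with mica at zero, keeping heights in nanometres.
- Strip each PDB file to one PDI molecule and simulate it lying flat, on either face, at your pixel size. Start with a 2 nm tip radius and adjust until lobe widths match.
- Fit both structures to about 50 clear frames, and measure the gap between the end lobes as a cross-check. Oxidized human PDI is the more open.
- Extend to the rest if both measures agree, leaving blurred frames and near ties unassigned.

Movement between scan lines can fray outlines and make the wrong structure win. If yours look ragged, shift each row of your simulated images randomly to match, and check they still fit correctly.

Call frames "open" or "compact", since shape doesn't prove redox state. DTT-treated and oxidized samples make the best references. If the fits rarely separate, report the gap distribution.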